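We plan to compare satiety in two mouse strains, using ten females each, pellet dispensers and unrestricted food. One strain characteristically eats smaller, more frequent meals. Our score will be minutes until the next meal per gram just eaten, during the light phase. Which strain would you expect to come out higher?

Your score builds in an untested structure, and errors in a fixed structure surface in whatever is estimated. In cell-lineage analysis, re-dating a frozen family tree can inflate growth rates, probably because misplaced cells force divisions too early.

You have frozen leftover food and baseline waiting at zero. I suspect the small-meal strain will score higher, even with identical satiety, because both omissions get divided by fewer grams. The evidence comes mostly from rats, so check it.

Estimate fullness by adding each meal to the remainder of earlier ones, emptying at k times the square root of the contents. Choose one k by predicting held-out intervals in your reference strain. Regress interval on meal-end fullness with an intercept, compare strains at equal fullness, and see whether this predicts intervals better than your ratio.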